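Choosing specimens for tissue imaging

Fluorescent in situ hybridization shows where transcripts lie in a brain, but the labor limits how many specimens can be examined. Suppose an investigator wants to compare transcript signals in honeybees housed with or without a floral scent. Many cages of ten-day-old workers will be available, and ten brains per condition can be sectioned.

So few brains can easily differ for reasons besides scent. Caged age-mates turn nurse-like or forager-like by day 8, even unlit, and state distinguishes approximately ten times as many brain genes as microbiota treatment does.

Before sectioning, collect randomly from many cages and compare each bee's surface hydrocarbons, by gas chromatography–mass spectrometry, with those of hive nurses and foragers. Where both kinds occur, try giving each condition the same mix. This is not a proven improvement, and it omits any scent effect acting through state, so make the first balanced imaging run a small one.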